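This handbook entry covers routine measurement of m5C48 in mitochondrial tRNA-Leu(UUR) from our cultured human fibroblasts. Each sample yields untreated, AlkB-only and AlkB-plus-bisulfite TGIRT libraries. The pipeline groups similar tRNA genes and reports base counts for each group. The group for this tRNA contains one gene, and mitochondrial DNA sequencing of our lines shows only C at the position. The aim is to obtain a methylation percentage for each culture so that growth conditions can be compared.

A cluster's base counts combine every transcript assigned to it. When some members encode U at a position where others encode C, a modified uridine can imitate m5C. The usual suspect is acp3U near position 20, which survives AlkB and often reads as C after TGIRT. This group contains a single gene encoding C48, so there is no uridine contribution and the standard calculation applies.

1. Count C and T at position 48 in the AlkB-plus-bisulfite library. Unmethylated cytosines read as T, while m5C resists conversion.
2. Inspect the other cytosines in the molecule. Runs of retained C in stems suggest incomplete conversion, which would inflate the estimate.
3. Calculate 100 × C/(C+T). Do not adjust for dilution or subtract a uridine term, because all the transcripts encode C.
4. Report the value as percent m5C48, together with read depth. Position 48 is an established site, and the depth shows how precise the estimate is.
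5. Compare conditions across independent cultures, so that differences can be judged against biological variation.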